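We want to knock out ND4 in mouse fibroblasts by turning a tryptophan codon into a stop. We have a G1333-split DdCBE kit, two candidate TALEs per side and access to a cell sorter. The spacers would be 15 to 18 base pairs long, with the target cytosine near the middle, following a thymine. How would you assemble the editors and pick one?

Your enzyme comes in two different pieces, so it can be mounted on the DNA in two ways, while the base you want lies on just one strand. The two mountings favour different strands, probably because the rebuilt enzyme faces the helix differently.

ND4's coding sequence is on the light strand, and a tryptophan stop requires editing the noncoding strand, so your cytosine is on the heavy strand. An arbitrary assignment could leave it poorly edited and make you discard a good site.

Put G1333-C on the TALE recognizing the light strand, opposite the cytosine, and G1333-N on the heavy-strand TALE. Confirm this against the reciprocal by sequencing sorted cells after a week. Then compare all four TALE pairings in the better orientation by sequencing the whole mitochondrial genome, penalizing off-target sites above 5% heteroplasmy. If the winner's mean off-target editing is well above that of untreated cells, lower its expression with a 3′ hammerhead ribozyme, T2A linkage or both, and recheck the target.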